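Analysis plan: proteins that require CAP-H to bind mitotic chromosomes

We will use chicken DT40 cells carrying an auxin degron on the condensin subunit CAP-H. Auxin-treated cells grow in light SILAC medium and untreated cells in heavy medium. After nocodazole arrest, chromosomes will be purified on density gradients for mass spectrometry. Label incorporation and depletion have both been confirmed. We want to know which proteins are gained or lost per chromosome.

The two labels will be combined only after purification, at equal DNA mass. Condensin loss appears to weaken chromosomes, so mixing cells could under-recover the depleted ones by about half. Histone normalization alone may not repair this, possibly because it inflates contaminants that do not follow chromosome yield.

We will choose an auxin exposure that permits about 80% mitotic cells and grow extra treated cells. Each condition will be isolated separately under identical conditions, with three preparations per pool. Before adding SDS, we will measure each pool's DNA concentration, c, with PicoGreen in its linear range. We will combine a volume m/c of each, where m is a DNA mass the smaller pool can supply.

With R defined as light/heavy, all core histones must lie near one before we calculate log2(R_protein/R_H4). Otherwise we will repeat the DNA assay and consider real histone loss. Other condensin I subunits should fall selectively.

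Small changes must recur in independent pools. Because only surviving chromosomes are sampled, key hits will be confirmed by imaging intact cells.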